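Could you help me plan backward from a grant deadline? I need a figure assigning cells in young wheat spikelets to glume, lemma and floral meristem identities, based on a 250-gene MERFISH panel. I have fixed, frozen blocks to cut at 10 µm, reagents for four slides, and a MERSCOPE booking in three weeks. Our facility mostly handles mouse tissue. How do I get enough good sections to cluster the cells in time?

Most people would start with the facility's animal routine and wait for the sections to turn transparent. That could cost you the booking. Young wheat inflorescence sections are still visible after days of clearing, and they deliver good MERFISH data in that state. Plan by the calendar instead.

When sectioning, mount more than the figure needs, because replicates differ in transcript capture. Ahead of hybridization, check autofluorescence in the DAPI channel before and after 3–8 hours of photobleaching in 70% ethanol, holding the settings constant.

Have the slides hybridized and embedded two to five days before their run. Spend the first day digesting with proteinase K in clearing buffer at 47 °C, and the remaining one to four in enzyme-free clearing buffer at 37 °C.

Leave 3 hours free on the run day for extra bleaching in case background remains high. Then stain with DAPI and PolyT and look for stained nuclei. These checks say nothing about RNA integrity, so make your selection after imaging. Keep the booking, and build your clusters from the sections with the best capture.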